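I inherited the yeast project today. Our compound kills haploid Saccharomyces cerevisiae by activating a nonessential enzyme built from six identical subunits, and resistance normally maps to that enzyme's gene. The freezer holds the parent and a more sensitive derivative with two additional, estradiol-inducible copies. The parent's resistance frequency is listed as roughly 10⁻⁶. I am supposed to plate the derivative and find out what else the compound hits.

Cubing that frequency would predict empty plates, but do all three genes have to break? Their products share hexamers. A routine missense subunit that makes some contacts and misses others could lock good subunits into useless complexes. I may get no reduction in frequency at all. The extra sensitivity only tells me that the inserts work.

First, I need each locus's contribution while the compound is present. I will blot the enzyme in both strains, with and without estradiol, each with and without compound. The parent gives me native output, and the derivative's excess approximates the inserts. If exposure strongly induces the native promoter, one gene in three could supply most of the protein.

Second, I will budget at the parental frequency. Colonies equal cells times frequency, so 10⁹ cells would give about 1,000. My pilot will use 10⁷ to 10⁸ cells per plate from independent cultures, with the parent alongside.

Third, I will measure minimal inhibitory concentrations over a broad range, keeping inocula far below 10⁶ cells so that stray mutants do not distort them. My working assignment will be high resistance to the most expressed copy and intermediate resistance to weaker ones. A middling value alone will not indicate a new target.

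Fourth, I will amplify and sequence each copy with its promoter separately, sampling every class. Only isolates intact at all three loci go for genome sequencing. There may be none.

Fifth, I will test dominance by adding purified mutant to fixed wild type at ratios from 1:1 to 4:1 and measuring activity, with an unrelated protein as the control. Different tags and native-gel immunoblots will show whether they mix.

This reasoning rests on slim bacterial evidence, so the pilot matters. If the frequency has not moved, I will revisit the design before scaling up. Equalizing expression might help, but it is untested, and even weak copies can yield resistance.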